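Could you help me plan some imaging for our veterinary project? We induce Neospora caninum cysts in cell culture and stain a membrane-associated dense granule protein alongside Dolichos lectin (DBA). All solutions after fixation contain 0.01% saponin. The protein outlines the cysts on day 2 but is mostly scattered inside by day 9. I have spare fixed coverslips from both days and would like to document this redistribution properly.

The natural next move is to image more cysts stained the same way, but that cannot separate redistribution from extraction. In the related parasite Toxoplasma, detergent sensitivity shifts with cyst age, and continuous saponin can remove peripheral GRA5 from mature cysts. I don't know whether Neospora behaves likewise, so test your spares.

At each age, expose one coverslip to 0.01% saponin for 10 minutes, wash, and finish all blocking, staining and washing without detergent. This is the crucial sample. Block a second for 30 minutes with 0.01% saponin and a third with 0.2% Triton X-100, keeping each detergent present thereafter. These provide wall access, because the brief treatment may leave young cysts DBA-negative. For the same reason, choose cysts by transmitted light and verify them with a bradyzoite marker.

Compare the fraction of imaged cysts with an outline. If day-9 outlines persist after brief exposure but vanish with prolonged exposure, your buffer is probably removing them. If they are absent under every treatment, redistribution becomes more plausible, provided the antibody can reach the briefly treated cysts.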